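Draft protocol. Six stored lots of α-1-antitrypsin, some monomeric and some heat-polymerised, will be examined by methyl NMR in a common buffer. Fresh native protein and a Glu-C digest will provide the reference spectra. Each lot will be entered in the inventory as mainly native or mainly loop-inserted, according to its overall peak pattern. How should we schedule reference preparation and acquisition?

Comments. One standard only approximates the state it represents, which can mislead when small discrepancies are read as features of the sample. Glu-C leaves the inserted strand four residues short, shifting some methyls by up to 0.3 ppm. Detailed polymer comparisons therefore require the wasteful chymotrypsin cut at P1–P1′.

This inventory asks only whether protein is native or inserted. That transition changes peaks throughout the molecule, and the Glu-C product identifies it reliably, so no time is needed for another digest.

1. Prepare and purify one Glu-C batch before the booking.
2. Record both references at the start of the session.
3. Run the six lots at that same temperature and classify them.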